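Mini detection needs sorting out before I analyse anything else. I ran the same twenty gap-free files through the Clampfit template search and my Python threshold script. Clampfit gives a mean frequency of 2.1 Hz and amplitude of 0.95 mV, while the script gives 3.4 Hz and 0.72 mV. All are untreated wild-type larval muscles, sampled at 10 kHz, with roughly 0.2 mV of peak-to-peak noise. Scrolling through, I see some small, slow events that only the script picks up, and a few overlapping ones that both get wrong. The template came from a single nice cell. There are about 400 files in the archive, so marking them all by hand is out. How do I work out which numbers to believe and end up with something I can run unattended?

Don't trust either yet. My bet is that Clampfit's narrow template misses small events, while your script catches those plus some noise. If the script finds everything Clampfit does, its extra 1.3 Hz averages only about 0.35 mV. The slow events may be real minis from electrically coupled neighbouring muscles, so plot rise time against amplitude and see whether they form a separate group worth excluding.

Build a small reference set. Hand mark 30 seconds from each of ten files spanning your recording quality, without seeing either program's output, and have a colleague repeat a few to show how much agreement is achievable. Tune on five and test on the rest, matching events within about 5 ms. Precision and recall above 90% are reasonable targets. For a quick false positive estimate today, run both detectors on inverted traces, although mini decays can trigger some spurious hits.

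For the archive, I'd use Clements and Bekkers template matching in Python, with a template averaged from isolated events across ten cells. Subtract baseline drift, low-pass at about 1 kHz and try detection criteria from 3 to 5. Count overlapping events towards frequency but leave them out of amplitude averages. If too many are missed, switch to deconvolution, starting at four standard deviations of the deconvolved noise.

Then freeze the settings and run all 400, saving an annotated trace for each and flagging high noise, drift or resting potentials more positive than -60 mV. Inspect those plus a random twenty. If the archive includes PhTx or GluRIIA recordings, add some to the reference set first, because losing their smaller minis in the noise inflates mean amplitude and underestimates quantal content.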